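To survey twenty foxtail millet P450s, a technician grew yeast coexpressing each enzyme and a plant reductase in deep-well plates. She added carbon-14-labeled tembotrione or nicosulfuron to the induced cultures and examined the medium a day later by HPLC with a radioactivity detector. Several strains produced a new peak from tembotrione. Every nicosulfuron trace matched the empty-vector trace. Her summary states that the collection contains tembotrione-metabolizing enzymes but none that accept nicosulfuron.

Repeat the nicosulfuron screen with microsomes and added NADPH, using maize CYP81A9 on nicosulfuron as the positive control. Living yeast can fail to yield detectable product from this herbicide despite containing a capable enzyme. Limited entry is the likely reason, though direct evidence is lacking. Radiodetection cannot correct a lack of conversion, and the tembotrione peaks vouch only for tembotrione.

Combine 250 µg microsomal protein with 200 µM total nicosulfuron, including tracer, in 100 µL of 50 mM Tris-HCl, pH 7.5. Start with 1 mM NADPH and hold at 28 °C for 20 minutes, extending to 120 for faint activity. Add an equal volume of acetonitrile:hydrochloric acid (99:1), spin, and analyze without delay, because acid hydrolyzes sulfonylureas. Accept peaks that exceed both empty-vector and no-NADPH controls, and verify their identity by accurate mass and fragmentation.

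Microsomes can miss reactions too, notably with pinoxaden and clodinafop. For any later substrate lacking a working microsomal control, she should retest negatives in 24-hour cultures against empty-vector yeast, regardless of expression level.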